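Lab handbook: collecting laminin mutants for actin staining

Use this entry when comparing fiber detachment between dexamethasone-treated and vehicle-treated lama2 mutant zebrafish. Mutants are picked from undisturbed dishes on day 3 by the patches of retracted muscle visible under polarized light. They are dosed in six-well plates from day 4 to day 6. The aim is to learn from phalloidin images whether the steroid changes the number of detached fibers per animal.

These mutants tear fibers while undisturbed. An hour of swimming at 39 °C is useful when steroid-weakened fibers remain attached in sedentary fish, but here the damage is already visible, so collect normally.

1. Keep plates at 28.5 °C, because extra injury could mask a drug effect.
2. Record deaths, since losses can bias scores.
3. Anesthetize in 0.2 mg/mL tricaine to prevent struggling.
4. Fix in 4% paraformaldehyde for at least 18 hours at 4 °C to preserve existing lesions.
5. Stain and count with labels hidden, so expectations cannot influence the comparison.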